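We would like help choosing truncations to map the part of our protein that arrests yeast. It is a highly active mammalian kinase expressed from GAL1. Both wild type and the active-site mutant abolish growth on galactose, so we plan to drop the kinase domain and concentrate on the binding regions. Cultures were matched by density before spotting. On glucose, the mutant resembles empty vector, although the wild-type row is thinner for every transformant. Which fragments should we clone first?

Keep the kinase domain for now, because your glucose plate supports catalytic dependence. Leaky GAL1 expression can deliver enough active kinase to inhibit growth, while full induction may let residual mutant activity do the same. Repeat with fresh, density-matched transformants kept in glucose, and score wild type against mutant on glucose, taking k fivefold steps as roughly 5^k-fold. Confirm mutant expression, then test a second active-site substitution on galactose, since residual activity is still only an inference. Map binding regions only if inhibition persists once activity is undetectable.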